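When does a weak reaction mean that little was there to react?

The enzyme mix USER II opens hairpin adapters during sequencing library preparation. Added to a completed, heat-inactivated ligation, it leaves most of the product uncut, yet works well once that product is purified. Some leftover is probably responsible, though nobody knows which.

Likewise, a PCR test can miss parasites in cat faeces although their DNA is in the extract. Inhibitory substances come through the extraction too, and a solvent wash beforehand reduces their effect.

In both, a poor response can reflect the sample's other contents.

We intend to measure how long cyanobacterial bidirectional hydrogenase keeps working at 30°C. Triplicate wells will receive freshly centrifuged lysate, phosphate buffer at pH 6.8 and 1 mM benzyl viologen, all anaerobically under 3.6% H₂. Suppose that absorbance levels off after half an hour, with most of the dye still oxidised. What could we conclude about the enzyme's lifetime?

An unfractionated sample can silence its own assay, so match the parts before interpreting it.

- Dye reduction is the vulnerable reaction, like cleavage or PCR.
- Lysate is the mixture, like the ligation or faecal extract.
- Small inhibitors or residual oxygen are the probable suppressors.

We could conclude only that net reduction stops in this lysate. Calling that the enzyme's lifetime would sell it short, especially as extracts can reoxidise the dye.

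Oxygen-free handling may be insufficient without desalting, and here, unlike the DNA cases, purification also needs a supplement. Desalt anaerobically, then add fresh reduced glutathione to 2.5 mM. Compare untreated, desalted and fully treated portions, each prepared at 0.5 mg/mL protein. Expect desalting to extend activity to about 100 minutes, and the full treatment to sustain it beyond two hours while roughly doubling the untreated peak.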